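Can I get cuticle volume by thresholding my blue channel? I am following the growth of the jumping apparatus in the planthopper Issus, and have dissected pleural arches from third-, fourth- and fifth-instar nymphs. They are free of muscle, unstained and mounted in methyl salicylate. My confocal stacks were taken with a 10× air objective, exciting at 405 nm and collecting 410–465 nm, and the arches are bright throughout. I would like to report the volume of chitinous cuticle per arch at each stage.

Yes, you can threshold the stacks you have and count the voxels.

Blue autofluorescence causes trouble when an arch contains both resilin and chitinous cuticle, as it does in adult planthoppers and froghoppers. Both materials then contribute to the 405 nm image, with too little contrast to divide them, and the resilin needs an Acridine Orange stain. Your animals are planthopper nymphs, whose arches lack resilin. With the muscle gone, the blue structure is the cuticle you want to measure, so a dye would have nothing to separate.

Choose a threshold that follows the edge of the arch, and use the same rule for every instar. Multiply the voxel count by the pixel area and the true distance between slices. Because you imaged into methyl salicylate with an air objective, that distance is approximately 1.54 times the nominal step. Leaving this out would make your volumes about a third too small. Finally, repeat the count at slightly higher and lower thresholds to see whether the growth trend holds.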